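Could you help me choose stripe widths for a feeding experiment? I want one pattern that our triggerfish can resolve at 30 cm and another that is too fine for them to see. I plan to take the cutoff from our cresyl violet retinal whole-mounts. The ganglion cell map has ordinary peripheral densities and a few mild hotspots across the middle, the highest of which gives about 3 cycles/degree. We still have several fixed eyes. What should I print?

Verify that cutoff before printing, because your fish might see the supposedly invisible stripes. Scattered hotspots with a low maximum can arise when thick vitreous stays attached along the meridian and leaves a continuous streak understained. The periphery still counts normally. Peak density can be two to three times too low, making true anatomical acuity roughly 1.4 to 1.7 times your estimate.

First, compare staining across the middle of each slide with the margins. If cells are equally dark throughout and the hotspots recur in clean retinas, keep your figure. If the middle is faint, your figure provides no upper limit, and counting more fields will not help. Dissect a spare eye, clear the central vitreous without scraping the cells, and confirm uniform staining before recounting.

Next, calculate acuity as √D/(2a), where D is peak cells/mm², a = arctan(1/f) in degrees, and f is 2.55 lens radii in millimetres. At 30 cm, one dark and light pair at the limit spans about 5.2 mm divided by acuity. Print well to either side of that width, making the coarse pattern generously broad, since behavioural acuity usually falls below anatomical acuity.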